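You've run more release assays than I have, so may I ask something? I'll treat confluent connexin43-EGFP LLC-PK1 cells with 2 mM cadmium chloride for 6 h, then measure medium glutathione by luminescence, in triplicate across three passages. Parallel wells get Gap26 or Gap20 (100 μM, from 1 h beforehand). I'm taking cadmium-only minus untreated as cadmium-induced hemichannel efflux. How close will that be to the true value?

The dose stops me first. Tens of micromolar cadmium can injure LLC-PK1 cells within hours, so at 2 mM for 6 h I'd expect extensive death and leaking membranes. Cells hold millimolar glutathione, and rupture of even a few percent could rival channel-mediated release. Your untreated wells won't have that leakage, so the subtraction counts it all as efflux.

Would the peptides rescue it? Gap26 against the Gap20 control is the better comparison, but you'd be seeking a small difference on a large background, and any protection from death would also look like blocked efflux. Cadmium also binds and depletes glutathione, further distorting the signal.

I'd pilot roughly 10–50 μM with shorter exposures, checking LDH release or large-dextran entry, and spike cadmium into the assay standards to check interference. Then measure the Gap26-sensitive release where membranes remain intact.

As planned, it won't be close. Your number will mostly reflect leakage from dying cells and will probably greatly overestimate hemichannel efflux.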